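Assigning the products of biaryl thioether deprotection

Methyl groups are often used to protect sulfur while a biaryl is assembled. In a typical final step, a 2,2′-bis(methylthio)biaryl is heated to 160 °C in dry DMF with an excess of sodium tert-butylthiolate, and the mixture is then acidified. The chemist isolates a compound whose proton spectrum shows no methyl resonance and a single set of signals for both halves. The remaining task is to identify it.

Composition must be established before oxidation state. It is tempting to choose between the dithiol and its cyclic disulfide, but that choice assumes both sulfurs survived. One can be expelled, leaving a dibenzothiophene as the major product, and under these conditions it should be the first candidate considered. All three compounds fit the spectrum described.

Measure the exact mass under gentle ionization and compare it with that of the substrate. The dithiol is lighter by 28.031, the disulfide by 30.047 and the dibenzothiophene by 62.019. Elemental analysis for sulfur distinguishes a true loss from fragmentation.

The proton spectrum offers an earlier clue. Flattening the biaryl turns the hydrogens ortho to its central bond into bay protons, often found beyond δ 8. Judge their shift against compounds bearing similar substituents. The absence of SH signals cannot distinguish the two cyclic products.

The generality of this reaction is unknown, and other conditions may preserve both sulfurs. When both are wanted, try lower temperatures or shorter heating while monitoring the formula.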